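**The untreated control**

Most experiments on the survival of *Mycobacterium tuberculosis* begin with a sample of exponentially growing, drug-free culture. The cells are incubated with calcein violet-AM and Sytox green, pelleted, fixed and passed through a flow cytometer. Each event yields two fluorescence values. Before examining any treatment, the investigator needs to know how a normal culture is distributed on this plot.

A hasty estimate of 60–70% live, allowing for poor loading and fixation damage, is some 25–30 points too low. Neither loss is substantial. Healthy cultures read roughly 90–95% calcein-only and at most about 5% Sytox-only, provided the live gate encloses the whole stained live population. Unstained cells should supply only its calcein threshold, because living bacilli carry some Sytox background. Readings near 60% suggest a tight gate or an ageing culture turning double-positive. These values rest on H37Rv in one laboratory, so check other strains using young cultures.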